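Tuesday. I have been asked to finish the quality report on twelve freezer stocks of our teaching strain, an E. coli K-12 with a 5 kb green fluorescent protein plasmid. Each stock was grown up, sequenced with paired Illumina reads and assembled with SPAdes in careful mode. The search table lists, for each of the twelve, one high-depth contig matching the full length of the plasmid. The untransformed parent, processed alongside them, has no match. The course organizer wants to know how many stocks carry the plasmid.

All twelve stocks have a full-length hit, so I have no missing plasmid to account for. That decides how much work this needs.

I would distrust the table if a stock had come up blank. SPAdes can remove a whole plasmid while assembling, leaving nothing in the contigs or the final graph, and I would then have to map that stock's reads before calling it negative. But that error only hides plasmids. It cannot create a 5 kb contig matching ours, and a count of twelve out of twelve cannot be too low.

Are the hits themselves convincing? They span the entire plasmid, so they are more than a short stretch shared with the chromosome. Their high depth argues against trace contamination. The only sample without a match is the parent, which was never given the plasmid and is behaving as a control should.

The ordinary contig search answers the question, and I have no reason to remap or reassemble. I will tell the organizer that all twelve stocks carry the plasmid and attach the table.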